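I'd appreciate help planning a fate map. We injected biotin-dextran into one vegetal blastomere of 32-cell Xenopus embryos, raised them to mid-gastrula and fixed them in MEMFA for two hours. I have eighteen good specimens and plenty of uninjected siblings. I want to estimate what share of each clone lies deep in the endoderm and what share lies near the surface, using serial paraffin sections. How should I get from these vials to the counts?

Your estimate depends on keeping the yolky interior on the slide. If it drops out, you will lose deep cells selectively and the clones will look too superficial. The key choice is to clear overnight, although a 30-minute bath would seem safer against brittleness. Longer clearing is reported to improve sectioning at these stages, possibly because alcohol leaves yolk slowly and otherwise obstructs the wax.

1. Give the embryos 24 hours in 70% ethanol, one hour in absolute ethanol and one in absolute isopropanol.
2. Clear in pure xylene for 12–16 hours.
3. Infiltrate with paraffin at 65°C for one hour, embed, and cut at 8–10 μm.
4. Dewax, rehydrate and wash in Tris-buffered saline, pH 7.5.
5. Apply streptavidin–alkaline phosphatase at 1:5,000 overnight at room temperature.
6. Wash, equilibrate in pH 9.5 reaction buffer, and develop overnight in 10% BM purple at 4°C in darkness.

Biotin-dextran survives this processing. The sectioning benefit has not been quantified, so run your siblings first and confirm that their vegetal yolk stays put before you commit the injected embryos.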